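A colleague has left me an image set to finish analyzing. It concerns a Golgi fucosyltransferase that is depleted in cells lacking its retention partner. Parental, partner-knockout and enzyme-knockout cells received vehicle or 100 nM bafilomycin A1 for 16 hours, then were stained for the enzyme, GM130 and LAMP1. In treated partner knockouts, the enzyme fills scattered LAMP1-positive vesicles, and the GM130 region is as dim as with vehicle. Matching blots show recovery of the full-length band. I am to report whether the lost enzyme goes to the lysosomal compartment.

The rescued enzyme is in LAMP1 vesicles, and the Golgi has gained none. That decides how I handle these data.

A long bafilomycin incubation causes trouble when it holds a poorly retained protein in the Golgi, presumably because the drug disturbs acidification there too. The images then understate lysosomal delivery. Had I seen that pattern, I would have needed blots of lysosomes prepared without the drug, with and without protease inhibitors, to look for enzyme and fragments. But the effect differs among cell lines, and here the enzyme plainly gets out. The usual colocalization analysis will do.

1. I will confirm that acquisition settings match across conditions and that the enzyme channel is not saturated.

2. I will set background from the enzyme-knockout cells under each treatment, since nonspecific antibody dots can resemble real protein.

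3. I will outline each cell and build Golgi and lysosomal masks from GM130 and LAMP1 with the enzyme channel hidden. Pixels shared by both masks will be recorded separately.

4. After subtracting background, I will divide enzyme intensity in each mask by whole-cell enzyme intensity. I will keep the absolute intensities too, because fractions are noisy in dim cells.

5. I will compare drug with vehicle in parental and partner-knockout cells, treating independent experiments as the replicates. Some enzyme can reach lysosomes even with normal retention, so the excess over parental cells is what matters.

6. I will normalize the full-length band to total protein and read it alongside the images. The blot shows that the enzyme was spared, and the images show where.

If the measurements bear out the visible pattern, I will report that losing the partner sends the enzyme to late endosomes or lysosomes, both of which carry LAMP1, and that its degradation depends on acidification. I see no reason to add an organelle isolation to answer this question.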